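When does an experiment begin, from the cell's point of view? For a cultured neuron, it begins as the recording pipette arrives. The mechanical disturbance launches a calcium wave that leaves some neighbours unusually excitable for minutes. Record straight away, and you overestimate their natural firing.

For a cotton seedling, it begins when bacteria carry in a reporter gene. Inoculation turns on wound-responsive genes, so a promoter may be reporting on your delivery method. In each case, the setup has already moved the baseline.

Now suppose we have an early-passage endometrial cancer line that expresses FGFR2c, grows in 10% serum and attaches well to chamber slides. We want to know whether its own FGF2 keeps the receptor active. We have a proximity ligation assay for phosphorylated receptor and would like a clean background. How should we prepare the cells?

Custom says to starve them overnight, but that would be our pipette or our inoculation. Here the known risk is a reading that is too low. Starvation can make a real loop vanish, probably because cellular FGF2 declines, even as added FGF2 still lights up the receptor. Labs using other cells don't always see this, so we must look for ourselves.

With neurons you can wait out the disturbance, but ours may last as long as the serum stays low. So give the main wells fresh 10% serum for 16 hours, and comparison wells 0.5%. In both, stain for endogenous FGF2 and test whether the inhibitor infigratinib, at 300 nM for 30 minutes, removes basal signal. Adopt the cleaner, starved condition only if the ligand survives it.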